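Measuring urate transport kinetics in alkaline buffer

In five-minute assays in cultured cells, the sodium-dependent transporter SVCT1 can take up tracer urate at about the same rate at pH 10 as at pH 7.4. Ruling out pH 10 because of dianion formation or cell stress can therefore discard a workable way to reach millimolar urate, which dissolves poorly at neutral pH.

The cause of this tolerance is unknown. The transporter may be insensitive to alkali, or opposing changes may cancel, such as weaker binding and faster turnover. In general, a substrate's ionisation in the medium cannot by itself predict uptake, and equal tracer uptake shows only that Vmax/Km is similar.

The tolerance holds for human and mouse SVCT1 expressed in HEK293 cells. It shouldn't be assumed for other transporters or longer exposures, and it does not extend to acid, which reduces SVCT1 activity.

Before switching buffers, compare five-minute uptake of 10 µM labelled urate at pH 7.4 and pH 10, with matched sodium and mock-cell uptake subtracted. Confirm that the pH holds and the cells stay intact. This costs a plate or two and shows whether tracer activity is maintained.

For the concentration series, a workable recipe is Krebs–Ringer buffer containing 20 mM CAPS at pH 10, with up to 1.5 mM urate and five minutes of uptake. Confirm that uptake is linear with time under these conditions, subtract mock-cell uptake, and fit v = Vmax × S/(Km + S). This range reaches only about half of Vmax for human SVCT1, so its constants are loosely constrained.

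Report the results as pH 10 values, because it isn't established that they apply at neutral pH. If your conclusion depends on physiological affinity, repeat the pH comparison at about 500 µM urate. A difference there, despite equal tracer uptake, means that the kinetics have shifted and the alkaline Km should not be read as physiological.

Neutral buffer remains right for tracer and inhibition assays in which urate already dissolves, and questions about transport in plasma or tubular fluid call for that fluid's pH. When solubility limits your concentration series, use pH 10 if tracer uptake is maintained and the cells stay intact. Otherwise, stay at pH 7.4 and report clearance, the uptake rate divided by concentration, over the soluble range.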